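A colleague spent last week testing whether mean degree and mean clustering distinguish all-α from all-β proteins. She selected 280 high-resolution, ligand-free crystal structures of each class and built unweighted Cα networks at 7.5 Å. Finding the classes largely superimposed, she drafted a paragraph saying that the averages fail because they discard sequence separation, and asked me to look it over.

The draft can claim overlap only at 7.5 Å. These same averages generally separate the classes near 5.5 Å, probably because helices retain triangles there that sheets lack. The opportunity is easily missed, as it opens below about 6 Å and is gone at 5.0 Å. She should scan 5.0–8.5 Å, using small increments below 6 Å and retaining sequence neighbours. At each value she should fit a logistic regression on both averages, then select on training data and assess each class on withheld families. Her revision should say how broad the successful interval is.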